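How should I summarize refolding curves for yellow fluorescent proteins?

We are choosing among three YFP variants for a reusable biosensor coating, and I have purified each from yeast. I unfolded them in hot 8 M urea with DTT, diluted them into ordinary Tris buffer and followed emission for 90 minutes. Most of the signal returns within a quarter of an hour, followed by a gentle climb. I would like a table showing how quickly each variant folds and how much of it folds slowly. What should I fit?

The best approach is to test that gentle climb before counting it as folding, because it may be chromophore maturation. Purified preparations can apparently include misfolded, immature protein that gets a second chance to fold and then oxidizes, even though you never deliberately reduced it. This typically accounts for 10–20% of recovery.

Including it shrinks each real folding fraction by that proportion. Leaving it out of the equation should drag your slow folding rate downward. Either way, you could reject a good folder for maturing slowly.

1. Measure maturation for all three variants, since rates range from roughly 0.01 to 0.1 min⁻¹. Heat each for 10 minutes at 95 °C in 8 M urea, 1 mM DTT and 5 mM dithionite. Dilute 100-fold into aerated, dithionite-free buffer at 25 °C and fit F = A[1 − exp(−kmat·t)].

2. Repeat without dithionite. Follow both runs for about five maturation half-times (3.5/kmat), which may be much longer than 90 minutes. Space early readings no more than 25 seconds apart, and correct bleaching against unheated protein.

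3. Fit the unreduced run to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], letting k3 float. Keep the third term only if the data support it.

4. If k3 matches that variant's kmat within uncertainty, label it maturation. Tabulate k1 and k2, the folding fractions A1/(A1 + A2) and A2/(A1 + A2), and the maturation share A3/(A1 + A2 + A3). Say whether any yield includes A3.

If the rates disagree, look for aggregation or trapped intermediates. If kmat lies close to k2, fix k3 at kmat and flag the amplitudes as uncertain.

Matching rates are indirect evidence, though more convincing when they track each other across variants that mature at different speeds. You can check further by refolding without oxygen, which should suppress the climb.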